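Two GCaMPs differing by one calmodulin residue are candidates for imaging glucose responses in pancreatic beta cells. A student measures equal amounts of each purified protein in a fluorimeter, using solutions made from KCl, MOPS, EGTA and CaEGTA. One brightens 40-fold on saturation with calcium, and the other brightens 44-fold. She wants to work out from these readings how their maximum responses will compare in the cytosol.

The solutions contain no magnesium, although the sensors will meet roughly 0.5–1 mM free Mg²⁺ in cells. To see why that matters, follow what goes into the ratio.

The fluorimeter gives a saturated signal S and a calcium-free signal B, so the measured range is R₀ = S/B. Magnesium binding to calmodulin can multiply B by a factor M while leaving S unchanged. The relevant range is then R = S/(MB) = R₀/M.

For variants a and b, it follows that Ra/Rb = (R₀a/R₀b) × (Mb/Ma). The student has measured only the first factor, which is 1.1. The second disappears only if the proteins respond equally to magnesium. Yet M can lie near one or be several times that, and a single substitution can shift it greatly. The unmeasured factor may thus dominate the comparison or reverse it.

Finding it takes four readings per protein: calcium-free and saturated, each with and without 1 mM free Mg²⁺. She should match protein concentrations, use cytosolic pH and correct for chelation. The two baselines give M, the two maxima test whether S is constant, and the magnesium pair gives R for ranking. Repeating across 0.5–2 mM tests that ranking's stability.

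A resting cell also contains calcium at concentration c, activating a fraction θ = cⁿ/(Kdⁿ + cⁿ). Because magnesium competes for the sensor, Kd, the Hill coefficient n and any kinetics must be measured in its presence. Resting fluorescence is MB[1 + (R − 1)θ], and the ceiling is MBR. Hence maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1.

Absolute brightness has cancelled, so she must compare S separately. The formula is more dependable for ratios between variants than for absolute responses, and its experimental support is narrow. She should finish by imaging both in beta cells with glucose and ionomycin, checking for plateaus that could reflect sensor saturation.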